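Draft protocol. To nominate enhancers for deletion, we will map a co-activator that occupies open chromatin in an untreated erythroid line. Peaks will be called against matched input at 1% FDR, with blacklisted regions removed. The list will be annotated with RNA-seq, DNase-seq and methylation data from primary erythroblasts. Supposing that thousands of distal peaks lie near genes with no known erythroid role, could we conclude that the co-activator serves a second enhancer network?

Comments. Amplified DNA is the customary worry in a cell line, but matched input largely accounts for copy number. My concern is that a significance threshold is the only evidence of binding. Such a threshold limits chance excesses over a control, and cannot say how many hits will survive a different test. Those that won't may gather in one category and pass for a discovery.

Here that category is likely to be the one you hope to interpret. Even below 1% FDR, a quarter or more of peaks can lie outside open chromatin. These are mostly distal and largely fail ChIP-qPCR, for unknown reasons. Each lends a neighbouring gene an apparent enhancer, so your second network could consist largely of unbound DNA.

For this kind of protein, draw conclusions only from peaks in DNase-sensitive regions. The erythroblast map is a close enough relative to use. Please amend the draft as follows.

1. Reduce each peak to its most enriched 250 bp, and keep it only if that window directly overlaps a DNase-sensitive region.
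2. Save the rest separately, since some will be real, and count promoter and distal losses.
3. Run qPCR in two independent ChIPs on 10 to 15 random regions each from kept peaks, dropped peaks and open regions without peaks. Only kept peaks should commonly reach twofold over negative controls. Reconsider the map if dropped peaks often do.
4. Reassign genes and choose deletions from the kept peaks alone.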